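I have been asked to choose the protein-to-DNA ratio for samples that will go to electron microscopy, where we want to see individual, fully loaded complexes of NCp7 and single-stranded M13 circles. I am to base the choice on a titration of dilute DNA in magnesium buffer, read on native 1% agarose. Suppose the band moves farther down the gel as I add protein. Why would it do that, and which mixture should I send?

NCp7 compacts each loose circle, and the smaller particle outruns naked DNA. That is established for this template, so I will count the leading band as complex. Its mobility rises until saturation, around one protein per 8–10 nucleotides.

Choosing the most retarded lane would hand the microscopist aggregates, which form in a separate, slower step and give trailing smears and bright wells. If those appear, I will dilute both partners together at one per 10, keeping salt and magnesium unchanged. I will send the lowest ratio at which the fast band stops advancing.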